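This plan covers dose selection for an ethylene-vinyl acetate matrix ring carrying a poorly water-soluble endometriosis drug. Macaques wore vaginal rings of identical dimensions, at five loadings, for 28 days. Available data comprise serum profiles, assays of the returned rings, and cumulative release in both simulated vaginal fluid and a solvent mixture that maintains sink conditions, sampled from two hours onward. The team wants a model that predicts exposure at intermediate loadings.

We will first establish whether delivery rises with loading at all. The small volume of vaginal fluid may saturate even while drug is being absorbed. Removal of dissolved drug then sets the pace, and scaling by sink release or the square root of loading could overstate delivery at high loadings twofold or more.

1. We will calculate released mass as initial minus residual drug. Overlapping aqueous curves, together with worn rings that retain most of their drug and release far less than in sink medium, will flag a ceiling. Confirmation requires similar released masses at two worn loadings, because a closed vessel can saturate on its own.
2. Each sink curve will be fitted as P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). The burst P0 comes from the first eight hours, A is the fast pool, and B = loading − P0 − A.
3. Holding those amounts fixed, we will divide α and β by (1 + γ) and solve for the γ that matches mean release in the animals at day 28. Every loading gets its own γ. This is the essential step, since a common value cannot produce a plateau.
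4. We will fit γ against loading, trying a quadratic, and use it only within the tested range.
5. The slowed release rate will drive a population pharmacokinetic model with separate burst and sustained absorption rates and log-normal variability on γ. Serum concentrations and individual released masses will be fitted jointly.
6. We will withhold an intermediate loading, refit, and predict it, aiming for errors within 10% for both area under the curve and peak concentration.

Support for this approach is limited to one product, with saturation inferred and peaks less reliably predicted. We will therefore estimate any ceiling afresh for this drug, polymer and species, and report peak errors separately. Sink testing will remain the batch control.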